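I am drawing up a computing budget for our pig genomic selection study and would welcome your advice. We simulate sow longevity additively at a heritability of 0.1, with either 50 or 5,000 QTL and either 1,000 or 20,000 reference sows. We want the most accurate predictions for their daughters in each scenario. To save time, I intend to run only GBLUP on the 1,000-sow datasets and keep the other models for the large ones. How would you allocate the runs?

Put a tuned random forest into the 1,000-sow runs. Your small, low-heritability, 50-QTL scenario is where it is especially likely to edge past GBLUP, even without interactions. Trees home in on the largest loci, which GBLUP's common marker variance cannot do. At 5,000 QTL, expect the order to reverse because the forest deteriorates and GBLUP holds steady. Reserve one replicate for tuning, fit both models to another 20, and report paired differences in correlation with the daughters' true breeding values. Add a 100-QTL scenario, since the crossover point is not well established.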